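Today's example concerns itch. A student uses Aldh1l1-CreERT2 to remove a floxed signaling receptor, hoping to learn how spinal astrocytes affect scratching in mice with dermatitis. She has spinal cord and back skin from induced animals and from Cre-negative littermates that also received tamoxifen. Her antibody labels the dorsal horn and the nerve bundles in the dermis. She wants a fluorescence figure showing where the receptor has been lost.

Test the driver in the skin itself before labeling any panel a control. Stain the inflamed skin for Aldh1l1 together with S100. Better still, add an induced Cre reporter and count what fraction of SOX10-positive cells within nerves turn it on, because a gene and a transgene need not be active in the same cells.

Why bother, when everyone calls this an astrocyte line? In the tongue, Aldh1l1 appears in Schwann cells, and the line can reduce a floxed protein in nerves. That evidence is narrow, involving one protein and marker overlap in tumor-bearing tissue. It does not establish what happens in skin, but it means she cannot presume that dermal nerves are intact.

Next, she should use glial, axonal and vascular markers to find out who makes the receptor. Write down this approximation: signal remaining equals 1 − f × r × (1 − 2^(−t/h)). Here f is the share from Schwann cells, r is the proportion of them losing both copies, t is time since deletion, and h is protein half-life. Suppose f and r were each one half. Even after complete turnover, three quarters of the signal would remain. You can see why a visibly stained nerve proves little.

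Then she measures. She traces bundles by S100 so that those without receptor still count, subtracts background within the glial area, and compares one average per mouse against her littermate controls. If the groups match, she confirms that induction worked in brain and looks for the excised allele in nerve before declaring Schwann cells untouched.

Last comes the scratching. A change might originate in astrocytes, ganglionic glia, Schwann cells or even liver, which expresses Aldh1l1. To credit the spinal cord, she needs a local manipulation or another driver.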